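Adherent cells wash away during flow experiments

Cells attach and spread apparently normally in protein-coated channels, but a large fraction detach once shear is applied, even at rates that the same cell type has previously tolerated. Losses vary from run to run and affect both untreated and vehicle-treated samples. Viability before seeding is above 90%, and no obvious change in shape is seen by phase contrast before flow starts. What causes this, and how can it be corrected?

The likeliest cause is a weak or inconsistent coating, which can support spreading yet fail under load. Bubbles and flow surges come next. To separate them, film the first minutes of flow: gradual peeling throughout suggests weak adhesion, a suddenly cleared track suggests a bubble, and immediate loss at startup suggests a surge.

1. The coating may be sparse or poorly bound. Use a fresh protein aliquot, for example fibronectin at 20 to 50 µg/mL for an hour at 37°C, and never let it dry. Coat glass or PDMS promptly after plasma treatment, and compare old and new protein or chamber lots side by side.
2. Bubbles can strip cells in a single pass. Equilibrate medium, tubing and slides in the incubator overnight, join connectors liquid to liquid, and fit a bubble trap.
3. Shear may be higher than intended. Connect with the tubing clamped, ramp up over 5 to 10 minutes, and damp peristaltic pulses. Check flow by weighing the outflow, and confirm the syringe setting and channel height, since shear at a given flow rate scales inversely with height squared.
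4. Adhesions may be immature or the cells stressed. Minimise trypsin exposure, standardise passage and density, and allow longer attachment, often overnight. Change the medium every few hours or perfuse slowly, as small channels become depleted quickly. Cells leaving in sheets suggest overconfluence or a lifting coating.
5. The perfusate may weaken attachment. Keep it at 37°C and pH 7.4 with calcium and magnesium present, adding 10 to 25 mM HEPES when working without CO2.

For the next run, compare the current coating with a fresh one using a single cell suspension, and count the same fields before and after each shear step. If both fail, test those cells on another pump. Should losses persist, thaw an earlier passage, test for mycoplasma, and anchor the coating covalently with aminosilane and glutaraldehyde, rinsing and quenching thoroughly before seeding.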